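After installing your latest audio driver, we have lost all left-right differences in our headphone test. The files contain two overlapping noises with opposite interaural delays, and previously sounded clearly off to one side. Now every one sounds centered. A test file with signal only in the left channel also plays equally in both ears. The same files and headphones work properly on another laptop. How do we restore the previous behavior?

Most likely the update has switched on mono mixing. A left-only file playing equally in both ears means the channels are being summed, which also destroys your interaural delays.

Turn off Mono audio under Settings, Accessibility, Audio in Windows, or "Play stereo audio as mono" in the equivalent macOS panel. Then disable enhancements and spatial sound in both the system settings and the driver's control panel, and select a two-channel output format. If the headphones use Bluetooth, close anything using their microphone, since hands-free mode is usually mono.

Replay the left-only file after each change until the right side is silent. If nothing helps, try WASAPI exclusive mode or ASIO on Windows to bypass the system mixer. Failing that, roll back the driver and send us its version and your laptop model.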